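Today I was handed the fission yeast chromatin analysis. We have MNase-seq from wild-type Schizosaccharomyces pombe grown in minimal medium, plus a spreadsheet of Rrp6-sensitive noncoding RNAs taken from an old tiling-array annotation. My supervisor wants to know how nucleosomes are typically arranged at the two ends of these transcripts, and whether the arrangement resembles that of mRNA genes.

Lists like this are made by thresholding probe intensities in mutant and wild type, so noise or different growth conditions could have let in RNAs that are stable in our cells. If those have strong depleted regions, even a minority could put a dip in my average that the real targets lack.

So I must retest membership first. I need replicated, strand-specific RNA-seq from wild type and rrp6Δ in our strain and medium. I will normalise per ten million mapped reads, average replicates, and compute (mutant + 1)/(wild type + 1) per nucleotide. A sustained rise of about twofold confirms an entry. Good coverage without a rise counts against it, while poor coverage leaves it undecided.

Then I will plot all, confirmed and unconfirmed entries separately, in unscaled 500 bp windows at each end, beside mRNAs and stable noncoding RNAs. My description will come from the confirmed set, leaving out features concentrated in the rest. I do not know how much this matters in fission yeast, but the split will show me, and I will repeat it at nearby cutoffs.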